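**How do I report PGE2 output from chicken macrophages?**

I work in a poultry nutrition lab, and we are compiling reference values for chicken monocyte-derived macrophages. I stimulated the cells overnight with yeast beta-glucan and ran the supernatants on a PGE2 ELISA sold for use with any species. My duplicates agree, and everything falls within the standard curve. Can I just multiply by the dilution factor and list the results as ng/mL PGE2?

**Best answer:** Your table could overstate PGE2. Activated macrophages release related cyclooxygenase products, including PGD2 and thromboxane, and antibody recognition of such lipids is the probable reason these kits can read high. Tight duplicates won't reveal that, and even linear dilution and good spike recovery can't exclude it.

For reference values, ask a lipidomics facility for isotope-dilution liquid chromatography with tandem mass spectrometry (LC-MS/MS). Snap-freeze paired aliquots of fresh, cell-free supernatant. Have the facility add a known 2–3 ng of deuterated PGE2-d4 per mL before extraction, which corrects for losses. They must show with authentic standards that PGE2 and PGD2 separate on the column, since both give the same mass transition. A standard curve converts the PGE2/PGE2-d4 area ratio to nanograms, which you divide by the starting volume.

Labs report mixed results, and your chicken cells may show no gap. Check by dividing ELISA by LC-MS/MS for each pair. Ratios near one support your kit under those conditions. Until then, label the column "immunoreactive prostaglandins" and use it for relative comparisons.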